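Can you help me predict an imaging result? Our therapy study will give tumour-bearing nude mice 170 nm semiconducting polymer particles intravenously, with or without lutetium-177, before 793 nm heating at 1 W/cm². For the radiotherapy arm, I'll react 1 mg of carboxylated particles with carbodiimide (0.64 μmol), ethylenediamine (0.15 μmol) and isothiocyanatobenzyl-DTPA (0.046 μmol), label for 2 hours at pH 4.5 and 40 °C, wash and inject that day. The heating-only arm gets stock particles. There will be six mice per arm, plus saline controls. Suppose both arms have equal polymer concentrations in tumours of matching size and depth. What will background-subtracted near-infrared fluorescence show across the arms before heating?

With polymer concentration, tumour size and depth matched, the fluorescence comparison depends on whether labelling changes the light emitted per unit of polymer. Absorption and emission arise from the conjugated backbone, most of which is packed inside a 170 nm particle, while the coupling chemistry targets carboxyl groups at its surface.

The first possibility is that the reagents or labelling conditions alter that backbone. A visible difference between groups of six mice would probably require a brightness change of a few tens of percent, as a rough estimate. Carbodiimide and the small amount of diamine have little opportunity to react with the buried polymer, and two hours at pH 4.5 and 40 °C is mild compared with the strong acid or oxidising conditions that typically dope or degrade such materials. Some particle bridging is possible, but it would mainly affect delivery, which is stipulated to be equal, and would scarcely alter chain packing within the cores.

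The second possibility is an effect of the lutetium itself. Lu(III) has a filled 4f shell and no low-lying electronic states to accept the polymer's excitation. It is also held at the surface, at no more than 0.046 μmol per milligram even if every chelator were coupled and occupied, so appreciable quenching is unlikely. Same-day use limits radiolysis, and Cerenkov or other radiation-induced light is orders of magnitude weaker than externally excited fluorescence.

The two particle arms should therefore show essentially the same background-subtracted tumour fluorescence at identical imaging settings, within ordinary animal-to-animal variation. Both should be clearly above the saline controls, which should lie near zero. The fluorescence image will not reveal which mice received lutetium-177, and absorption at 793 nm should likewise be comparable when heating begins.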